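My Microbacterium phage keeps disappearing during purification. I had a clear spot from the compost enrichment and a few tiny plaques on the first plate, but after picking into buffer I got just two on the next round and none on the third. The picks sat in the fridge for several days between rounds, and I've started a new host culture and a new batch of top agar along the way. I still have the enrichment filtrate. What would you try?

Go back to the filtrate and purify with same-day picks. My best bet is that tiny plaques gave you few phage, which then declined in storage, although the new top agar and host are both suspects.

1. Protect the picks. Pick several plaques into 100 µL each of phage buffer containing 10 mM magnesium and 1 mM calcium, leave for an hour, and plate neat and diluted.
2. Check the top agar. Missing calcium or stiffer agar can erase small plaques, so use 0.3 to 0.4 percent agar with 1 to 2 mM calcium chloride, cooled to about 50 °C.
3. Check the host. Grow a fresh culture from the original freezer stock, allow 15 to 20 minutes for adsorption, and incubate at 25 to 30 °C, reading for three days.

To separate these in one go, spot filtrate dilutions and your old picks on both host cultures, in both the current and the softer, supplemented agar. If the filtrate plaques everywhere but the picks fail, blame the picks. Otherwise, the failing combination identifies the culprit.

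If the filtrate only clears when concentrated, or does nothing, re-enrich it with host for one to two days and filter again. Clearing that never propagates suggests an inhibitor from the compost. Once plaques return, flood a well-covered plate and keep that lysate as insurance while you purify.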